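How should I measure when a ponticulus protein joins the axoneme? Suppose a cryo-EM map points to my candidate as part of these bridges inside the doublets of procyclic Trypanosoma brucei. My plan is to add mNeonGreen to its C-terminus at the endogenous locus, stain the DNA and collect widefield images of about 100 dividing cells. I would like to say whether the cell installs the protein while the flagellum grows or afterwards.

Add an N-terminal line before you interpret any timing. Two related ponticulus proteins in procyclic cells are enriched in the old flagellum when mNeonGreen is on the N-terminus, and tagging the C-terminus disrupts that enrichment, even at the endogenous locus. Your planned line could show a bright new flagellum and lead you to call a late component early.

1. Search TrypTag for your candidate, since images of both fusions may already be available.

2. Make the two fusions in separate lines, leaving the native 3′ untranslated region in place in the N-terminal one.

3. Use mNeonGreen in both, or mScarlet-I in both. Avoid the original mScarlet, which matures slowly enough to hide an early protein in very young flagella. Two lines carrying it could agree and both be wrong.

4. Image cells with two kinetoplasts and one nucleus, avoiding saturated pixels. The posterior flagellum is the new one. Include short, medium and long new flagella.

5. Trace both flagella in each cell. Subtract background from each summed intensity and divide by the traced length. Then divide the new flagellum's value by the old one's.

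6. Plot that ratio against new flagellum length for each line. If both sit near one, the data support entry during growth, although entry alone does not demonstrate assembly into a bridge. If both sit well below one and slow maturation is excluded, they support late addition.

7. If the plots differ, turn to untagged cells, because an N-terminal tag can shift timing too. An antibody will show when the protein arrives, and electron microscopy will show when the bridges appear.

Your single line would usually be enough to place the protein in the flagellum. Since you want its native timing, build the pair, and let untagged cells decide any conflict.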